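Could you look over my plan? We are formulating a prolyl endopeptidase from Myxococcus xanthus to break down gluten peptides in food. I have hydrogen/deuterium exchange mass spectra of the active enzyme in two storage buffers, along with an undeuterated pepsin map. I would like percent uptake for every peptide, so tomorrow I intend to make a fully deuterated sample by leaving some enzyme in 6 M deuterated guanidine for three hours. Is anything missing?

Make two tubes. Despite the guanidine and its preference for short substrates, your enzyme may digest itself, removing peptides containing proline or alanine. Before denaturing, saturate one portion with a tight-binding active-site inhibitor, starting at 13-fold molar excess for 30 minutes at 25 °C, and confirm inhibition by assay. Give the other solvent alone, then deuterate both. Normalize vulnerable peptides against the inhibited tube. A covalent inhibitor can hide the catalytic peptide, so take that from the other tube if it survives. Evidence is limited to one enzyme, so check both tubes' intensities against your map.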